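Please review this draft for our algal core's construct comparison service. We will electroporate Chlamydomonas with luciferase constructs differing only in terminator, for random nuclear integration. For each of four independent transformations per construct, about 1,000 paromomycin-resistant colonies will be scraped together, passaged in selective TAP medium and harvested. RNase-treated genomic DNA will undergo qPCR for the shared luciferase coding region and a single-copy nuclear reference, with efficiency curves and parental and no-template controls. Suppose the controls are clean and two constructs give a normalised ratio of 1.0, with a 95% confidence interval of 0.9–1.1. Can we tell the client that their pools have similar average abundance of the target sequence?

The likeliest way for this result to mislead is through the state of the integrated DNA. Chlamydomonas often truncates or rearranges incoming cassettes, so a resistant colony may lack luciferase, carry several copies, or retain the amplicon without a working promoter or terminator. Two pools could therefore match by qPCR while differing in intact cassettes or in the fraction of cells expressing them. Your statement, however, concerns only average abundance of the target sequence. A fragment containing that sequence legitimately counts, and an average makes no claim about its distribution among cells.

Passaging could also let a few clones dominate, or favour one construct's transformants. Starting from about 1,000 colonies limits the influence of unusual insertions, and chance takeovers would appear as scatter among the four independent transformations, which are the units your interval should rest on. Any systematic selection would change the real composition of the harvested pools, and those are what you are describing.

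That leaves a measurement artefact hiding a true difference. Leftover electroporated DNA should be negligible after degradation and dilution through colony growth and passaging. Transcripts are removed by RNase and would not amplify appreciably without reverse transcription anyway. Both constructs share the same amplicon, so the terminator has little opportunity to bias amplification, while the efficiency curves and nuclear reference cover assay performance and DNA input. Clean parental and no-template controls make endogenous amplification or reagent contamination an implausible source of the agreement.

Finally, the interval is narrow enough to be positive evidence of similarity, since it confines the plausible difference to about 10% in either direction.

Yes, you can tell the client that the harvested pools have similar average abundance of the luciferase target sequence per nuclear genome, with a ratio of 1.0 and a 95% confidence interval of 0.9–1.1.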